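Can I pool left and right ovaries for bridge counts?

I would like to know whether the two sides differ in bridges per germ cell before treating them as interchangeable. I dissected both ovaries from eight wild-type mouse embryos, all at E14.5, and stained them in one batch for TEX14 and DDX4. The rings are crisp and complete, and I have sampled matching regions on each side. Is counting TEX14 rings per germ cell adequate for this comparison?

Yes, go ahead. TEX14 counts mislead when groups differ in bridge maturity, as when E12.5 ovaries, where about half of bridges still lack it, are compared with older ones. That situation calls for counting with RacGAP.

Your ovaries are all wild-type E14.5, when TEX14 should mark the great majority of bridges, and each pair shares an embryo. Any small undercount should affect both sides alike. Divide rings by germ cells in the same volume, calculate the left-minus-right difference for each embryo, and judge pooling from its confidence interval. Label the measure as TEX14-positive bridges per germ cell.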